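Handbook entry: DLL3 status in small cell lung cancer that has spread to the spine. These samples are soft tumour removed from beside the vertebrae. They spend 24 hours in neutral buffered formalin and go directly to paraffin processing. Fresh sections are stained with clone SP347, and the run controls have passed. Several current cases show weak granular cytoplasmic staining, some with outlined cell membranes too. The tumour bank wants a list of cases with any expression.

1. Confirm the processing record. A day or two in formic/hydrochloric acid can create false membranous staining and weaken true staining, making membranous-only results indeterminate. These samples were never decalcified, so that concern does not apply.
2. Score as usual, recording cytoplasm and membrane separately. Genuine DLL3 is typically granular and cytoplasmic, and membranous staining can accompany it in routinely processed tumour.
3. List the weak and mixed cases as positive, because any expression qualifies. Their origin near bone is no reason to withhold them or request more tissue.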